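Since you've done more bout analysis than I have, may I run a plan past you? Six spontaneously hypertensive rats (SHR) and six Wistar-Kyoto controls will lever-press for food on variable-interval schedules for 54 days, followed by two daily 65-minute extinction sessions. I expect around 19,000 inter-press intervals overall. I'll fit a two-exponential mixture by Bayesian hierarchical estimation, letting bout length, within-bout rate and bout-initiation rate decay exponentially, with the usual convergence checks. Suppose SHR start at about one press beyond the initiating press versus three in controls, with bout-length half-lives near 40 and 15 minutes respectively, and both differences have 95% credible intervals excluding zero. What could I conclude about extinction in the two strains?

I'd first turn the parameters back into behavior. Assuming the decay applies to presses beyond the initiating one, SHR go from one extra press to roughly 0.3 after 65 minutes, while controls go from three to roughly 0.15. The curves cross near 38 minutes, and both strains end up making mostly single presses.

Could SHR look persistent just because they have less to lose? If I were fitting total bout length, the floor of one press would worry me. Decay of the extra presses already allows for that floor, so a lower start doesn't force a longer half-life.

I also wonder whether short bouts can be separated from isolated presses, especially late in extinction when intervals are scarce. That would require the within-bout and between-bout intervals to remain reasonably distinct. With 19,000 intervals and joint estimation, ordinary overlap should mainly widen the credible intervals. Reversing a nearly threefold difference would take substantial misfit, which I'd expect to see in simulated versus observed interval distributions for each strain and session, particularly if responding recovers overnight.

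So I'd conclude that SHR begin extinction with shorter bouts, and that their extra presses per bout decline proportionally more slowly than those of Wistar-Kyoto rats. Controls start with longer bouts and shorten them quickly. I'd keep that claim specific to bout length, because overall resistance to extinction also depends heavily on how quickly rats stop initiating bouts. Your initiation-rate half-lives and total response curves will tell you whether SHR are more persistent overall.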